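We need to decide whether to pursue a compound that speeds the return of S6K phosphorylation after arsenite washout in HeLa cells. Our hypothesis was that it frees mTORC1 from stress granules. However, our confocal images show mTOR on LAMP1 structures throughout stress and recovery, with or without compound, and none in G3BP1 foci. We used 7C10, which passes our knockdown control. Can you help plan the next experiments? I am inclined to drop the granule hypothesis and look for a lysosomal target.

Keep the hypothesis open, because these images have not tested it. Clone 7C10 shows lysosomal mTOR and can leave granules blank even when another antibody detects mTOR in them. Your knockdown establishes that the visible staining is specific, but says nothing about protein that went unstained.

1. Obtain a granule-detecting mTOR antibody, such as Santa Cruz sc-1549-R. This is the essential change. Failing that, try antibodies to several different epitopes on arsenite-treated cells.
2. Prepare sister coverslips before stress, at the end of stress and during recovery, with vehicle or compound. Use paraformaldehyde and Triton, since other preparations would need rechecking.
3. Stain one sister with 7C10 and LAMP1, and another with the granule antibody and G3BP1. The two named mTOR antibodies are both rabbit and need separate coverslips.
4. Stain a further pair for Raptor with each marker. Arsenite shifts Raptor from lysosomes to granules while 7C10 signal stays behind, so your steady lysosomal staining does not prove that mTORC1 stayed put.
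5. Repeat the mTOR knockdown with the new antibody. Support for its selectivity is qualitative, and cross-reactivity remains possible. RagA/RagB depletion can additionally check the lysosomal signal, which should disperse.
6. At each time, calculate mean signal within the marker mask over mean signal in adjacent cytoplasm, and record granule area. Compare compound with vehicle within each antibody, without treating their relative brightness as shares of total mTOR.

If granule-associated mTOR and Raptor decline sooner with compound, release remains a candidate mechanism, although timing alone will not prove it. If both are clearly detected and clear at the same rate as with vehicle, looking elsewhere is reasonable. If granules show Raptor without mTOR, troubleshoot the antibody before redirecting the project.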